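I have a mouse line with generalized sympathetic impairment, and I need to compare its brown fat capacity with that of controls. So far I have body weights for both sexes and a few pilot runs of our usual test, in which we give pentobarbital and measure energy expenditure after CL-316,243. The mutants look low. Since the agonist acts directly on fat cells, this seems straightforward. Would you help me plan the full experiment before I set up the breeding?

Your plan needs one major change, which is to leave out the pentobarbital. Although CL needs no nerves to activate fat, the response still depends on increased blood flow and breathing. The anesthetic suppresses these, and your mutants are probably less able to fight that suppression. Neither equal dosing nor a saline group corrects such a bias. This concern rests on one model and an unconfirmed mechanism, so see whether your own gap shrinks once the mice are conscious.

Raise both genotypes near 30 °C from birth. Ordinary 22 °C housing builds up the controls' brown fat, and warming them on test day will not reverse that.

For the test, put each weighed, awake mouse in its own metabolic cage at 33 °C. Record through about 90 minutes of acclimation, then inject saline so you can see what handling alone does. Let the trace settle for a uniform interval established in awake pilots. Follow with subcutaneous CL at 1 mg/kg and collect about three more hours.

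Calculate `induced EE = sustained mean EE − settled baseline EE`, where EE is energy expenditure. Start with minutes 40–180 for everyone, making sure both injection peaks fall outside. Use `induced EE ~ genotype * sex + body mass` to contrast genotypes separately in males and females, and look for activity differences that could account for the outcome.

Before calling any shortfall a fat defect, prepare fresh collagenase suspensions of the depot. Obtain steady basal oxygen consumption, then add 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP sequentially. Pair the genotypes in each run and reverse their chambers for repeats. Present basal rates alongside basal-normalized ones. Weigh the depots and quantify UCP1 and respiratory chain proteins too, because ratios cannot show total capacity. If everything matches, the shortfall most likely originates outside brown fat.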